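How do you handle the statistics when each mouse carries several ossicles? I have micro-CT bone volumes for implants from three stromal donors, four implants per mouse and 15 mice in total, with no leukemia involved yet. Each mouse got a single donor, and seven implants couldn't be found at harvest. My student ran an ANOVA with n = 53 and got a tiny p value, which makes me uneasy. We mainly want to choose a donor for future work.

You're right to be uneasy. Donor was assigned per mouse, so your n is 15, and treating implants that share a host as independent can make the p value far too small.

I'd average the implants within each mouse and run a one-way ANOVA on those 15 means, reporting Tukey comparisons with confidence intervals. A mixed model with donor fixed and mouse random handles the unequal implant counts better and should give a similar answer. In R, that is lmer(volume ~ donor + (1|mouse)) with lmerTest, and you should see roughly 12 denominator degrees of freedom.

Before choosing, check three things:

- Count the missing implants by donor. If they resorbed, dropping them flatters that donor, so analyze both with them excluded and with them set to zero.
- Plot every implant grouped by mouse, and log-transform the measured volumes if the spread grows with the mean.
- Check whether donor coincides with surgery day, cage, sex or cell passage, since statistics can't untangle a complete overlap.

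You don't need significance to choose. Take the donor with reliable recovery, consistent bone and plenty of early-passage vials, and look at histology, because marrow space matters more for leukemia than dense bone. If two are close, compare them within the same mice, rotating implant positions.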